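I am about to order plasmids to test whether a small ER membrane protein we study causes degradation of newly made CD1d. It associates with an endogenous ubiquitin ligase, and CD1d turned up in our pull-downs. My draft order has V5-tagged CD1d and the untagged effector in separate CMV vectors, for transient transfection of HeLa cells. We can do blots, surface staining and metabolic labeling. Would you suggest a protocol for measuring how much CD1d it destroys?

Change one item in the order: put CD1d under a moderate promoter, such as SFFV U3, and leave the effector under CMV. A CMV-driven substrate can stay largely intact even while an abundant effector binds it. The likely reason is that the cell has a limited supply of the factors that ubiquitinate proteins and pull them out of the ER. You could therefore get a convincing negative result from an active effector.

When the plasmids arrive, proceed in this order.

1. Verify that the new promoter gives moderate expression in your HeLa stock, since promoter strength depends on the cells.

2. Establish the CD1d dose before adjusting anything else. A reasonable starting range is 50 to 500 ng per well in a six-well dish, topped up to constant total DNA. Select the smallest dose that gives a quantifiable band.

3. With that fixed, run an effector series. Favor a modest effective dose, because very high ratios can remove proteins that would normally be spared.

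4. Include an unrelated V5-tagged protein in the CD1d backbone. Report (CD1d with effector / CD1d without) / (control with effector / control without) as the fraction remaining.

5. Recheck this fraction at several CD1d levels, and use the range where further reduction no longer lowers it. Before declaring CD1d resistant, show that a known sensitive substrate is degraded. If none exists, treat a negative result as provisional.

6. Use your metabolic labeling for a pulse-chase. Surface staining can remain steady while much of the newly made protein is being destroyed.

Order the CMV version of CD1d as well, for co-immunoprecipitation. Overloading helps preserve complexes, although finding them does not demonstrate degradation.

Support for the promoter choice comes from one effector and substrate family and is qualitative. Some CMV-driven substrates are degraded perfectly well, and step 5 will show how yours behaves.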